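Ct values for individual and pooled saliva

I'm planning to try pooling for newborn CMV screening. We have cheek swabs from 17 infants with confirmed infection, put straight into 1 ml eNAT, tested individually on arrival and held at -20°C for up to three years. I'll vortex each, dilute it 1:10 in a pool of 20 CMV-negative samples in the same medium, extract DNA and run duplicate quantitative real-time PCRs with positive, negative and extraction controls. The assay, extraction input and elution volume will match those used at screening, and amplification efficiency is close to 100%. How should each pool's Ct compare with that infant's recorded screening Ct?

With the assay, extraction input and elution volume unchanged, a 1:10 dilution puts one tenth as much CMV DNA into each reaction. At nearly 100% efficiency, the delay is log2(10), or about 3.3 cycles. The 20 negative samples merely supply the diluent, so their number does not enter the calculation.

Degradation during storage could add to the shift, because the comparison is with a Ct measured on arrival. However, eNAT denatures nucleases, freezing slows chemical damage, and short PCR targets tolerate considerable fragmentation. Half the amplifiable DNA would have to disappear to add even one cycle, so storage is unlikely to alter the overall pattern.

Dilution could also push a weak sample below reliable detection. This mainly concerns screening Cts in roughly the mid-thirties or later, whereas congenitally infected infants usually shed enough virus to leave a wide margin.

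Each pool should therefore read about 3.3 cycles later than its recorded screening Ct, with roughly a cycle of scatter from extraction and run differences. A Ct of 22 should become about 25.3, and all or nearly all 17 should remain positive. Any markedly larger shift can be checked by retesting that stored sample undiluted.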